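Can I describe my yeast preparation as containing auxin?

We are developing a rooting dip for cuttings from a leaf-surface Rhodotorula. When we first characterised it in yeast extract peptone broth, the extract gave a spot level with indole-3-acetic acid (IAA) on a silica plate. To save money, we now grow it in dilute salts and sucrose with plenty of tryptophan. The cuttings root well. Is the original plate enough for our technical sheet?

No, because that plate describes a different culture. In Trichoderma, established producers can give no detectable IAA in dilute medium despite abundant tryptophan, while still stimulating roots. I cannot say whether your yeast does likewise, so check directly.

Grow it in your production medium alongside the original broth, each with and without tryptophan (10 mM). Process uninoculated media too, plus an IAA-spiked portion to check recovery. Adjust 30 mL of cell-free liquid to pH 3, shake with 15 mL ethyl acetate away from light, dry the organic layer, and take it up in 50 µL.

Repeat your separation with standards, spray with van Urk and Salkowski reagents (1:3), and heat for seven minutes at 90°C. Unrelated metabolites can run level with IAA, so the spot must also share its colour and intensify with tryptophan. Then see whether the extract activates Arabidopsis DR5::GUS, an auxin reporter, after 24 hours, using solvent and IAA controls.

If only the rich broth passes, leave auxin off the sheet. Mass spectrometry can settle identity and look for traces.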